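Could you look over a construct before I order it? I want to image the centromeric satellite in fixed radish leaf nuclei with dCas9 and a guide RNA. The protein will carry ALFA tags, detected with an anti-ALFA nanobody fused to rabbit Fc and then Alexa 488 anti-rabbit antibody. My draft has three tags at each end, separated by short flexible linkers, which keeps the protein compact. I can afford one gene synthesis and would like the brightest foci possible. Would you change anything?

Yes, double both arrays. Order six ALFA tags, dCas9, six more ALFA tags and a histidine tag, in that order.

With your two-layer detection, brightness rises almost in proportion to tag number between three and twelve copies, so the compact draft gives up about half the available signal. Five-residue glycine-serine linkers are fine to keep, but they add no measurable brightness. Do not go on to twelve per end, which labels more weakly with more background, possibly because dCas9 is impaired.

Bind the complex, wash, post-fix and block. Apply the nanobody-Fc at 1:500 in 1% BSA/PBS for one hour at 37°C in a humid chamber, and wash three times for five minutes in PBS. Apply the secondary at 1:100 for one hour at 37°C, wash, dehydrate, air-dry and mount with DAPI.

The evidence is limited to an abundant plant repeat, and six per end is not a proven optimum. Titrate both antibodies against a no-guide slide, and include Atto550 tracrRNA to confirm that green foci coincide with bound complex.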